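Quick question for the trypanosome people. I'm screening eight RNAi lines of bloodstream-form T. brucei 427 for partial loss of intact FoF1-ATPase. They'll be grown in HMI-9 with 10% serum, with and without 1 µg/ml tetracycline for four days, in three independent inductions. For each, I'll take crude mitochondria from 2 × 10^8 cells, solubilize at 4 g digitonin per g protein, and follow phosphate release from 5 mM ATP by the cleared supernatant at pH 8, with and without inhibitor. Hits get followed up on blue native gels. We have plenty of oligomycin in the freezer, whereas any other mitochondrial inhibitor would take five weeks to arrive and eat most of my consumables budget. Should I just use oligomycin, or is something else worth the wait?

The choice depends on what the enzyme looks like when the inhibitor reaches it. Oligomycin binds the membrane sector and stops ATP hydrolysis only when F1 is still coupled to Fo. If solubilization separated the two, even healthy controls would look resistant. Digitonin at 4 g per g protein is a mild treatment of the kind used to preserve ATP synthase monomers and dimers for native gels, so wholesale uncoupling is unlikely. No membrane potential is needed either, because the inhibitor blocks the rotor directly.

Bloodstream forms run this enzyme in reverse, but that is the direction being assayed. Lines that have lost their kinetoplast DNA lack an essential Fo subunit and would be a poor match for oligomycin, whereas ordinary 427 cells retain it. Crude mitochondria will also contribute other ATPases, so inhibition will probably be incomplete. That background appears in both tubes and subtracts out, at some cost in precision.

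The strongest argument for another inhibitor is that knocking down an Fo or stalk subunit can leave free F1, which keeps hydrolysing ATP and ignores oligomycin. For this screen, that is exactly the discrimination needed. An F1 inhibitor such as azide would count free and assembled heads together and could make a real assembly defect look normal. With oligomycin, loss of the whole enzyme and release of F1 both reduce the sensitive rate. A second inhibitor would help distinguish those outcomes, but the blue native gels already address that.

Four days of depleting an essential complex could leave some cultures sick, with secondary losses of activity. That risk would be the same with any inhibitor and gives no reason to wait.

Oligomycin is the right choice, with high confidence, scored as the sensitive rate per milligram of protein in induced versus uninduced cells. Since the freezer stock's potency is unstated, one titration on uninduced extract against a solvent control is worthwhile to establish a saturating dose before the screen begins.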